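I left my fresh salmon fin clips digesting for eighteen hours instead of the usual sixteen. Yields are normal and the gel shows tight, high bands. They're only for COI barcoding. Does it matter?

No, it doesn't matter. Sixteen and eighteen hours are both ordinary overnight digestions, and DNA is stable in proteinase K lysis buffer over that time. Your normal yields and tight, high bands confirm that it is in good condition, and far more intact than a COI barcode of about 650 bp requires.

Go ahead with your usual PCR. You can use either digestion time for future batches, whichever suits your day.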